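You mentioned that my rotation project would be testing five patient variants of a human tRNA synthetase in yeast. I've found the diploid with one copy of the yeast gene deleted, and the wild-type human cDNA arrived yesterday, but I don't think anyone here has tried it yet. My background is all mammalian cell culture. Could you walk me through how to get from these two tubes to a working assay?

First find out whether the wild-type human gene can replace the yeast one, because everything else depends on that. I'd use a plasmid shuffle, where a removable yeast copy keeps the cells alive until you test them. Allow about six weeks.

1. Check that the cDNA and deletion match, since cytoplasmic and mitochondrial synthetases are usually separate genes. Sequence the cDNA, streak the diploid on YPD with 200 µg/mL G418 at 30 °C (assuming a kanMX deletion), and confirm it by PCR.
2. Clone the yeast gene, with about 500 bp upstream and 300 bp downstream, into the URA3 plasmid pRS316. Put the untagged human cDNA into a low-copy vector such as p415GPD, checking that your strain leaves its LEU2 marker free.
3. Transform the URA3 plasmid into the diploid using lithium acetate and PEG, with 40 minutes at 42 °C, and select without uracil.
4. Sporulate in supplemented 1% potassium acetate for five to seven days at 25 °C. Ask for help dissecting about 20 tetrads, the four-spore products of meiosis.
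5. Keep haploids that resist G418, grow without uracil and die on 1 g/L 5-FOA, which kills cells retaining URA3. Freeze two in 15% glycerol.
6. Transform these with the human plasmid, empty vector, or the yeast gene in that vector. Grow without leucine but with uracil, spot tenfold dilutions from an OD600 of 1 on 5-FOA, and read after three to five days. You want growth with both genes and none with vector.
7. Once that works, make the five variants, plus a benign variant and a catalytically dead control. Test three transformants each at 30 and 37 °C, with a western for protein levels.

If wild type fails, try another promoter strength, a high-copy vector or codon optimization. Persistent failure may mean it cannot charge yeast tRNA, so model conserved variants in the yeast gene instead.

Check the patients' inheritance early, because dominant variants also need testing alongside wild-type human protein.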